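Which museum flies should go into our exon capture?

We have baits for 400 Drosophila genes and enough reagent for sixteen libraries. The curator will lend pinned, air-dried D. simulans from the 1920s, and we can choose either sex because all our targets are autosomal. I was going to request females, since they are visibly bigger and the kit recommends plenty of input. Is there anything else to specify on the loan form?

Best answer: Ask mainly for males. In flies this old, preservation seems to count for more than starting mass, and baits cannot retrieve DNA that has already decayed. Females are likelier to give weak libraries, possibly because bigger bodies stay moist longer after death. A 1 mg male can still supply enough for a whole genome.

If you take females, budget extra work for a third to half of them, against about a tenth of males. Experience differs between labs, so sequence a little of each library before capture and compare insert length, mapped fraction and duplication by sex.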